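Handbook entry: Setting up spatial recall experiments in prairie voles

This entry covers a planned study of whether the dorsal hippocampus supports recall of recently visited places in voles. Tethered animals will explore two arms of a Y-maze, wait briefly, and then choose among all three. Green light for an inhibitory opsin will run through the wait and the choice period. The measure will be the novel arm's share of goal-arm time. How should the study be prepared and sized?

The light will be on during the delay and test. With that timing, opsin-free mice given 20 Hz ventral hippocampal blue light in a repeat session score at chance, probably from the light and less likely from retesting. Treat this as a risk to check in voles.

1. Pilot tethered, opsin-free voles side by side with the laser on or off. Match the intended schedule and maze history, because a baseline taken from sample-phase stimulation can overestimate power.
2. Test each group against 50%, since controls at chance leave no deficit to detect at any sample size.
3. If neither shows a preference, review the task, tether and any retesting. Pilot again once preference returns, as the light has not been cleared.
4. If only illuminated voles fail, try covering the connector and implant. Repeat the pilot, because covering should help only if visible light is the cause.
5. Launch the study only when illuminated controls clearly prefer the novel arm. Calculate power from their margin, which is the preference available to lose, and test the final controls against chance too.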